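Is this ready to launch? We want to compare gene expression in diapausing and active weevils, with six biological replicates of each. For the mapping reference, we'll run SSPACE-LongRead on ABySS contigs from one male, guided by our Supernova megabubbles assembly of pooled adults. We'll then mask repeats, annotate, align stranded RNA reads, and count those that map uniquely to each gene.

Unique counting assumes that each gene has one address, but upstream you have a file that gives many regions two. Being used only as an aid doesn't keep a file's contents out of the result. If the software takes sequence from it, equivalent entries can end up as independent ones.

Your aid is the megabubbles export, and its equivalent entries are the two haplotypes of each phased region. After annotation, many genes would have an allelic twin. Reads matching both would be dropped, and the remainder would be divided between them. Counts would fall, and real diapause responses could be missed in all six replicates alike.

Hold the launch and change the guide. Scaffolding against both haplotypes can transfer their redundancy to clean contigs, to the point where many or most complete BUSCOs, which ought to be single-copy, are duplicated. Get linked reads from one weevil, export with the pseudohap2 option, and pass just one of the resulting files forward. That file isn't guaranteed to be free of extra alleles. Score its duplicated BUSCOs, map the genomic reads back to find regions at half coverage, and set its length against their k-mer size estimate. If those reveal haplotigs, put it through Purge Haplotigs and score it again before building the reference.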